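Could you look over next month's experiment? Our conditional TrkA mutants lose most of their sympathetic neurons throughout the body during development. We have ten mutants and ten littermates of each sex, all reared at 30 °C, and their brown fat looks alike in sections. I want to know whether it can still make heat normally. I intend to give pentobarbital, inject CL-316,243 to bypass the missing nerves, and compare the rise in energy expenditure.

Leave out the pentobarbital. Stimulated fat needs extra oxygen, and your mutants probably cannot compensate when anesthesia depresses the heart and lungs. Normal fat could look badly defective, even with equal dosing and saline controls. The evidence is limited and that mechanism untested, so check the tissue too.

1. Weigh the mice and acclimate them singly, awake, in metabolic cages at 33 °C for 90 minutes.
2. Inject saline to record the handling response, then allow a fixed settling interval chosen from pilot traces.
3. Give CL at 1 mg/kg subcutaneously and record for three hours.
4. Subtract settled baseline energy expenditure (EE) from the mean over roughly 40–180 minutes, excluding injection spikes.
5. Fit `induced EE ~ genotype * sex + body mass`, compare genotypes within each sex, and check activity.
6. Measure respiration of collagenase-digested brown fat at baseline and after successive CL (1.25 µM), oligomycin (1 µM) and FCCP (10 µM).

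If respiration, depot mass, UCP1 and respiratory chain proteins are normal, any remaining deficit points outside brown fat.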